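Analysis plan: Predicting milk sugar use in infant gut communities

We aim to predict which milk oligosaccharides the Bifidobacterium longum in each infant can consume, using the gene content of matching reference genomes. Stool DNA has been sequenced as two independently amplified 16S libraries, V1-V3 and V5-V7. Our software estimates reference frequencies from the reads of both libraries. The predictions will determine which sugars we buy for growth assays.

Genome selection will rest on three whole-community reconstructions per sample: V1-V3 only, V5-V7 only and joint, all with the same settings. The joint model fits read counts, so uneven amplification or sequencing errors can introduce extra references, whose genes would then enter our predictions. Although combining helps on average, a substantial minority of species may resolve better from one region. Evidence on how often is limited, so we will check our target directly.

For each run, we will retain all B. longum groups, divide their frequencies equally among their indistinguishable members, and normalize within the species to obtain p. We will report ambiguity, exp(−Σ p ln p), for every run and provisionally take genomes from the lowest.

Where a single region wins, we will examine regional read counts and any joint-run additions that amplify in only one region. Because this selection rule is unvalidated, candidates will be checked against the other library and any available full-length Sanger sequences from isolates. Sugar predictions that change between runs will be labeled uncertain.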